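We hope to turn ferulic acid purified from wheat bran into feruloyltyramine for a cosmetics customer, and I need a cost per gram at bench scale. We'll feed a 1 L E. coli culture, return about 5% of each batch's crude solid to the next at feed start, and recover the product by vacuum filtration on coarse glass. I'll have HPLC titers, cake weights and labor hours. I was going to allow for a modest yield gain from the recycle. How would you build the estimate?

The usual estimate credits recycled seed with better production and easier recovery, and both credits are likely to flatter your cost. Crude seed removes the brief spike in dissolved product, but respiration still dips. Expect the same titer and a filter that clogs more readily.

Base the estimate on an unseeded batch. Feed ferulic acid at about 5 mM/h with a 10% molar excess of tyramine, and let the product precipitate unaided. Harvest when total product levels off as respiration fades, then filter the fresh broth, wash the cake and dry it. Record the hands-on time. Divide the cost of materials, reactor time and labor by the dry cake mass multiplied by its HPLC purity.

The case against seeding is only preliminary, so if the recycle matters to you, harvest cultures with and without it together and immediately time equal volumes through identical filters. Include it only if the seeded broth filters well and makes more product after subtracting the seed. For now, cost the process with no recycle and same-day filtration.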